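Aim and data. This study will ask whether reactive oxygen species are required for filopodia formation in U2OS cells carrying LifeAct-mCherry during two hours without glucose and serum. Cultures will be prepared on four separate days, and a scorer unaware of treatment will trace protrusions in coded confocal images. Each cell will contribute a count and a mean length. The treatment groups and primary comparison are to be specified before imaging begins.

The primary comparison will be filopodia per cell after starvation with versus without 60 µg/mL catalase, paired by day. Length will be analysed separately. Propyl gallate is excluded because, at 20 µM, it raises counts in starved U2OS cells and would prompt a false rejection of this peroxide-dependent mechanism. A supporting comparison will use fed cells with and without two hours of 0.2 mM H₂O₂. Strong inhibition by catalase and induction by peroxide are expected, and together will be reported as H₂O₂ dependence.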